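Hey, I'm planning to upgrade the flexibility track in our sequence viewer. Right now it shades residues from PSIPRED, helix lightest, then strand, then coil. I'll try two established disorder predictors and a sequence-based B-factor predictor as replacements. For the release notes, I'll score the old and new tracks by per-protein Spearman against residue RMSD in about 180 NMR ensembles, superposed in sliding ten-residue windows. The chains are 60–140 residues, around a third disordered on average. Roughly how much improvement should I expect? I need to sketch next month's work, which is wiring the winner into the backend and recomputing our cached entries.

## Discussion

The expected gain depends on how weak the PSIPRED track really is against this particular target. It has only three levels, so ties limit its Spearman correlation, but three reasonably balanced classes still allow a ceiling above 0.9. Coarseness alone therefore guarantees little. Sample size is also a minor concern, since 180 paired comparisons should reveal a useful difference.

The superposition matters more. With a global fit on the folded core, disordered tails swing far away and dominate the RMSD, which suits disorder predictors. Fitting ten residues at a time removes most of that displacement and leaves variation in local backbone shape. Helices, held by local hydrogen bonds and many short-range NMR restraints, usually superpose very tightly. Strands can bend and twist somewhat more, while loops and tails vary most. That is the ordering the existing track already uses, so the benchmark makes it an unusually strong baseline.

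Having a third of the residues disordered does give the replacements an opening, because they can distinguish floppy coil from ordered loops. However, PSIPRED will already call most disordered residues coil, and disorder scores tend to be smooth and weakly informative within the folded two thirds. They could lose there what they gain in the tails. The B-factor predictor may follow loops better, but it learns from crystals, where highly disordered residues are generally missing.

The reasonable expectation is little or no improvement, perhaps a few hundredths in mean Spearman either way, with a real chance that PSIPRED beats all three. That magnitude is a rough judgment, though the baseline's advantage is fairly well grounded. Run the paired comparison before committing next month to backend work and cache recomputation, and sketch the schedule with keeping the current track as a likely outcome.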